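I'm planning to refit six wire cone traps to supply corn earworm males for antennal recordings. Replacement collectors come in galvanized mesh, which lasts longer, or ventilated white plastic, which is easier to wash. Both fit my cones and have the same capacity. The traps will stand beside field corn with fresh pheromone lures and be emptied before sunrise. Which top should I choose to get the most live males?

Best answer: People will warn you about moths overheating under plastic, but yours will be out before the sun reaches them.

The less obvious consequence of changing a part is that you change what an incoming animal sees. Following a scent doesn't stop it from using its eyes, and a pale surface can mark a destination that would otherwise be lost against a dark background.

With mesh tops, your traps would be dull gray throughout. A white plastic top can double a wire trap's catch, so choosing for durability might forfeit half your supply. Take the plastic.

Corn earworm males appear to find traps by brightness contrast as well as pheromone, so try brightening the cone too. Wrap its outside in white cheesecloth without covering the entrance or funnel, and give any mesh collectors you keep their own separate wrap. Change the cloth as it darkens. Wrapping improves on an all-wire trap by a variable amount, sometimes less than double, and what it adds to a white top is uncertain. To find out, wrap three cones, pair them with the other three, switch positions each night, and compare their shares of the live catch.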